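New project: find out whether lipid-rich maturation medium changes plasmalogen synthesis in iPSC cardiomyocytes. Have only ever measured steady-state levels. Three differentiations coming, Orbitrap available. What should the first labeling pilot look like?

I'd start with a labeled hexadecanol time course on the first differentiation, comparing standard and maturation medium at the same cell age. Fatty alcohol enters at the peroxisomal ether bond step, so it reports new synthesis. The label should be carbon-13 or deuterium away from the first two carbons, ideally adding at least four mass units.

My starting point would be 10 µM on BSA, with duplicate wells of about half a million cells harvested at 0, 4, 8, 24 and 48 hours. Extra wells at 3 and 20 µM for 24 hours will show whether the tracer itself changes beating or pool size. Albumin and vehicle need to match.

I'll extract cold with BHT, no acid and a plasmalogen standard distinct from the labeled products, then run reversed-phase LC at 120,000 resolution or higher. Retention time and MS/MS will distinguish plasmalogens from their alkyl isomers. I want both fraction labeled and labeled amount per protein, since a bigger pool can mask faster synthesis. I'll also keep PE and PC separate, because palmitate, if the medium contains it, can lower ether PC labeling with little change in ether PE. The pilot will show whether that applies to cardiomyocytes.

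The main trap is tracer dilution by the rich medium, so I'll also pulse both groups in identical medium for four hours. If a difference persists, labeled alkylglycerol, which bypasses the peroxisome, can help locate it. The other two differentiations then repeat the best dose at two times in the linear range.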